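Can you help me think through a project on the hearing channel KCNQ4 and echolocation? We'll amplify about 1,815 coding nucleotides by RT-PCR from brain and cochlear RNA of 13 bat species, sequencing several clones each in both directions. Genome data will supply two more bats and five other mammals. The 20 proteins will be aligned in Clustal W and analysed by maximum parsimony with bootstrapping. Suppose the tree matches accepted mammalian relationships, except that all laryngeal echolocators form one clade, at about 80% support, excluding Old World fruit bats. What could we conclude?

Let's start with what parsimony was built for: characters that change rarely, so that shared states usually mean shared ancestry. A hearing protein under similar selection in separate lineages may break that assumption. We know from much wider genomic evidence that horseshoe bats and their allies are closer to Old World fruit bats than to other echolocators, so our clade needs another explanation.

Could it be long-branch attraction? We would need enough substitutions for chance matches to outweigh the historical signal. But KCNQ4 is a conserved channel, we are comparing mammals, and 15 bats help break up long branches. Saturation is unlikely, and the rest of the tree comes out correctly. Chance also has little reason to unite precisely the animals sharing a hearing specialisation in a hearing gene.

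We might also worry about aligning different splice forms from brain, cochlea and genome predictions. To create this clade, though, isoform choice would have to track echolocation, and we would readily see it as one mismatched block in our roughly 605 residues.

So we can reasonably read the tree as evidence of parallel amino acid evolution in KCNQ4 between the two echolocating lineages, plausibly linked to high-frequency hearing. The 80% support is moderate and may rest on a handful of sites. We should map those onto the accepted species tree and check that synonymous sites recover the conventional grouping, as we would expect. Showing an adaptive effect would take functional work, and the tree alone cannot settle whether echolocation arose once or twice.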